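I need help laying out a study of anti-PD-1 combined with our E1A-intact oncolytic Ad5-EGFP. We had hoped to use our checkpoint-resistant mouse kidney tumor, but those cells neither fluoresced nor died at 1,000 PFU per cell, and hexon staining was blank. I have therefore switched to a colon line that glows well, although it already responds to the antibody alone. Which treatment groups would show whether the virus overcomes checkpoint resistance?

Revisit the switch before ordering mice, because you may have discarded the model that answers your question. Ad5 can enter mouse cells and stop after early gene expression. Such cells can stay dark and alive, yet raise MHC I and CD80 and respond as tumors.

Expose both lines and a permissive human control to 0, 10, 100 and 1,000 PFU per cell. Blot for E1A at 24 and 48 hours, including an immediately washed sample for carryover. Check weak bands by RT-qPCR with a no-reverse-transcriptase control. New E1A puts the kidney line back in. Abandon it only if the top dose is negative while the control works.

Next, compare surface MHC I and CD80 with mock at about 100 PFU per cell, analyzing all live cells without an EGFP gate.

This behavior is documented for just one line and backbone, so pilot vehicle, live virus and UV-inactivated virus in immunocompetent mice, adding unarmed vector if yours is armed. Then compare vehicle, virus, antibody and the combination in the resistant tumor, using CD8 depletion to test immune dependence.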